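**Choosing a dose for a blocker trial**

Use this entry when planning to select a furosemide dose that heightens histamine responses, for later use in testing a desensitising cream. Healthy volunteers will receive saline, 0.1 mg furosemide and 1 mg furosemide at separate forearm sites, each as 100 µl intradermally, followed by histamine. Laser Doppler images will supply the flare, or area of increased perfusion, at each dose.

1. Do not simply choose the largest flare. In healthy forearms, 1 mg alone gives roughly twice saline's area and 0.1 mg adds less, without itch or swelling. The cream could end up being tested against sensitisation that was never present.
2. Image all three solutions without histamine first, because other labs' results conflict and yours must guide the choice. Take a baseline and ten scans a minute apart, logging itch and swelling separately.
3. Measure the connected area around each injection above its baseline pixel mean plus two standard deviations. Subtract each volunteer's saline area, since injection itself causes flare.
4. Keep the ordinary saline comparison for any dose that closely matches saline and causes no itch or swelling, as there is nothing extra to account for.
5. For other doses, try subtracting the excess over saline without histamine from the excess with it. A clearly positive result suggests sensitisation, while zero is ambiguous because flares can overlap.
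6. Advance only a dose with evidence of an enhanced histamine response. If none qualifies, postpone the cream trial.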